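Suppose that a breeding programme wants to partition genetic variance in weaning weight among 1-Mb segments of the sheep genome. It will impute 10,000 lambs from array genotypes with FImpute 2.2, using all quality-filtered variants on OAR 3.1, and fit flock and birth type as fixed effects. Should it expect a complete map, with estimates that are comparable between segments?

Comparing segments assumes that each is seen equally clearly. Yet their contents are inferred, and an inferred picture blurs where fine detail is abundant and sampling is coarse. A difference in clarity can then pass for a difference in importance.

Here the sampling is done by array markers and the detail consists of sequence variants. Segments with few of the former and an excess of the latter impute poorly, probably because their haplotypes are indistinguishable on the array. Their contribution to weaning weight is liable to be understated. The map may also be incomplete, as FImpute can stop on one such block and return nothing for its chromosome.

The programme should find these segments in advance by comparing each one's marker and variant counts with the chromosome medians. It should strip 70–74 Mb of chromosome 10 from the reference, targets and map file, then renumber the markers. Other suspect blocks need removing only if they prevent completion. On the final variance map, removed segments should appear as untested, and retained suspects, including about 25–28 Mb on chromosome 20, as possible underestimates.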